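Can a protein seem to decline when none has been lost? When worms are ground without detergent, the spin that clears debris also removes membranes and their bound proteins. If more of a protein sediments in a mutant, its band in the remaining liquid weakens, however often the blot is repeated. Identical handling can thus discard unequal shares from two groups.

**Exercise**

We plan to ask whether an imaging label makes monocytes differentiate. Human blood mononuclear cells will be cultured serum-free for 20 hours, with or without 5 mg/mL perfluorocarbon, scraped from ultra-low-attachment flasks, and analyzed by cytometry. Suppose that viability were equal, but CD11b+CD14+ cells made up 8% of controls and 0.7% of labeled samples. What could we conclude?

**Solution**

Both groups pass through a step that leaves material behind, so a change in location could pass for a change in abundance. Labeling matches the mutation, the used flask matches the pellet, and the suspension matches the cleared liquid. If labeled monocytes grip plastic more tightly, we would undercount them and wrongly infer that they had become another cell type.

The match is incomplete, because adherence is only suspected. Label uptake might instead draw CD14 inside the cell, which examining the flask would never reveal.

We could conclude only that fewer CD11b+CD14+ cells were detected. Limited evidence puts the drop after overnight labeling at around 8- to 17-fold, even with scraping, low-attachment flasks and steady viability. Stain enough cells for a frequency just 5–12% of the control value. Before discussing differentiation, assess recovery in its own right: compare absolute yields, stain a cold EDTA rinse of each flask, and identify monocytes independently of CD14 using CD33 with HLA-DR.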